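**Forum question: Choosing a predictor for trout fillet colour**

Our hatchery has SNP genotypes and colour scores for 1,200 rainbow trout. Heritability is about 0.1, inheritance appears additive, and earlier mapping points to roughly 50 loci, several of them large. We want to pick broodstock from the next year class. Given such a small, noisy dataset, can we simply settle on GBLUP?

**Best answer**

Try a tuned random forest too. With around 50 loci it can outrank GBLUP even under pure additivity, and your small sample and low heritability improve its chances. Trees can focus on strong regions, while GBLUP shrinks all markers alike. Locus number matters most: adding loci hurts forests but scarcely affects GBLUP.

Any gain will be modest, and the evidence comes from livestock simulations. Simulate 50, 100 and 5,000 loci on your trout genotypes, tune on a separate replicate, and compare both models' next-generation accuracy across 20 shared replicates.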